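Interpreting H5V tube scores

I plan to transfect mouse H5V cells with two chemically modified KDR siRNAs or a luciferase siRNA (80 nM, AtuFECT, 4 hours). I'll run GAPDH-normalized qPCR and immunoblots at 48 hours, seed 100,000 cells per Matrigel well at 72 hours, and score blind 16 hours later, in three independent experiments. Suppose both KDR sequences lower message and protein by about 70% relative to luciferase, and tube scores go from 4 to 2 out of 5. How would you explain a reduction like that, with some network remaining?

An H5V cell first encounters four hours of cationic lipid and siRNA, which could cause stress or off-target silencing. However, it has nearly three days to recover, and luciferase controls receive the same exposure. Two different KDR sequences would have to produce matching unrelated effects to explain the result, which is unlikely.

Over the next two days, the cell degrades KDR message and loses receptor through turnover. It also divides, diluting the siRNA, so knockdown measured at 48 hours might weaken before the assay at 72 to 88 hours. Silencing by modified siRNAs commonly lasts several days, however, and much of the network forms in the first hours after seeding. Modest recovery would soften the phenotype and could not create it.

After detachment and transfer, the cell meets laminin-rich matrix and growth factors, then attaches, elongates and pulls on its neighbours. With roughly 30% of its KDR, it receives less VEGF signalling for migration and survival. Seeding equal numbers largely removes earlier growth differences. Its integrins, contractile machinery and other receptors, including those for FGF, remain available, and the polyoma middle T antigen that transformed H5V supplies some signalling independently of KDR. Some neighbours will also have taken up little siRNA and will behave almost normally.

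The fall from 4 to 2 is best explained by specific KDR knockdown impairing network formation. Some network is expected to remain because silencing is partial and uneven, and because cord formation on Matrigel also draws on KDR-independent adhesion and signalling. Since the score is ordinal, the change does not mean that exactly half the activity was lost. It supports a substantial contribution from KDR, without establishing whether complete loss would abolish the network.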